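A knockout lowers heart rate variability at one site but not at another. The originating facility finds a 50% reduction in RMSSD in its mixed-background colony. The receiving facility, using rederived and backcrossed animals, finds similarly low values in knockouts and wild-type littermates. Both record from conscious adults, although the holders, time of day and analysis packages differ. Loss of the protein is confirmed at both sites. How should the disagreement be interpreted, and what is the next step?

My best bet is a floor effect at the receiving site. Its wild types are also low, leaving little for the knockout to reduce. Ask which strain they backcrossed to, since restrained C57BL/6 mice can have severalfold lower variability than B6 × 129 mice, probably through sympathetic predominance. That gap isn't consistent between labs, so it needs testing. Holder stress could also suppress vagal activity, with cool rooms and time of day contributing. This is not yet a convincing failure to replicate.

First compare absolute heart rates and RMSSD, and exchange raw files for blinded analysis through both packages. If the discrepancy follows the software, harmonise beat detection and exclusion rules, since aggressive filtering removes real variability. If the receiving site's wild types sit around 700 beats per minute, suspect stress, strain or both.

Then repeat with the same holder, temperature, time of day and about five days of habituation, matching age and sex. Check that wild-type RMSSD starts at several milliseconds and clearly falls with atropine (1 mg/kg intraperitoneally) at each site. If only the backcrossed wild types stay low, retest the knockout on the original or a B6 × 129 F1 background. Home-cage telemetry is another option, though it may not remove a strain difference.

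If wild types show healthy variability at both sites and the disagreement persists, modifiers or linked donor genes become the leading explanation, ahead of microbiome changes from rederivation. Confirm that the original controls were littermates, then test both lines at one facility.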